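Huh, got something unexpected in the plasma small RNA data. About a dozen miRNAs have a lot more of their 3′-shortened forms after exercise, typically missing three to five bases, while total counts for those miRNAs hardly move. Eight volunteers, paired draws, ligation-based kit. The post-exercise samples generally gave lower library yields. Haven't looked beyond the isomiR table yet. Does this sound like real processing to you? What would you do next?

It could be real, but I'd bet on a sample or library effect first, because the shortening tracks with lower yield. Degradation during handling and low-input ligation or PCR bias are the main candidates, followed by a changed contribution from platelets or red cells. Stable totals don't settle it, since trimming in the tube preserves them too.

I'd work through it in this order:

1. Plot the shortened fraction for each pair, with raw counts beside it. Does the change follow the drop in yield, and do low-yield resting samples show it too? Check whether the two time points differed in processing batch or time to centrifugation.

2. Inspect the raw reads. The adapter, after any random bases, should directly follow the shortened insert. Rerun without quality trimming, and drop ambiguous matches, since reads of 17 to 19 bases are easily misassigned.

3. Look at other RNAs. If tRNA and Y RNA fragments are also shorter, suspect degradation or size selection. More adapter dimer supports low input.

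4. Check haemolysis by absorbance at 414 nm or miR-451a relative to miR-23a, and see whether your dozen are abundant in blood cells or platelets. Exercise can release existing isomiRs without any new processing.

5. Remake three or four pairs in one batch, ideally with randomised adapter ends and UMIs. Include a resting RNA sample neat and diluted fourfold and sixteenfold. If dilution alone reproduces the shortening, you have your explanation. This is the most useful bench test.

If the effect survives, repeat the draws into EDTA, double-spin within 30 minutes, and add a recovery time point. Add synthetic miRNAs after the lysis buffer to monitor the prep, and leave a second plasma aliquot on the bench for an hour to test for trimming after collection. A shift that appears in promptly processed plasma from most volunteers, spares the spike-ins and reverses with recovery would be worth pursuing. Don't rely on ordinary miRNA qPCR to confirm it, as it distinguishes 3′ variants poorly.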